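When half the offspring of a yeast cross inherit a gene, it is tempting to declare that the gene plays fair. Yet some fission yeast genes cheat by poisoning spores that lack them, and a laboratory stock can quietly acquire an antidote. If both parents carry it, the cheating vanishes from view.

A negative result, in other words, can describe the stock more than the thing under test.

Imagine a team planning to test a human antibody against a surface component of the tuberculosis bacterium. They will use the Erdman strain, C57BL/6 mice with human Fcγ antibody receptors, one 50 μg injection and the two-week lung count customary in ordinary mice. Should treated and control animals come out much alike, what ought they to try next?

Like the yeast geneticist, they are trusting a familiar pedigree to guarantee a normal baseline, and any unrecognised resistance in the stock could conceal the effect they seek. The antibody corresponds to the cheating gene, and the mouse to the protected yeast.

The resemblance stops short of mechanism, which in these mice is unknown. What is known, from one laboratory, is that they can carry fewer lung bacteria than ordinary mice at two weeks, even untreated, and reach similar numbers by four. An early count may give a good antibody little to reduce.

Before changing antibodies, then, the team should change the calendar. They should inject the day before infection, repeat the dose ten days after infection, and count at about three weeks. That date is a reasonable default, though no proven optimum. It gives control burdens time to climb, and still falls before the mice react against the human antibody at four to five weeks.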